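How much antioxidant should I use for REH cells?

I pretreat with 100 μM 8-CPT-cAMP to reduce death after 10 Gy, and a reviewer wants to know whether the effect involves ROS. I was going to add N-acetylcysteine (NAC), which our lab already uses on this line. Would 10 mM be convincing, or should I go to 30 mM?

Use neither. Together with your agonist, NAC causes apoptosis in unirradiated REH cells: expect roughly a third dead at the lower dose and most at the higher. This apparently isn't due to scavenging, yet your reviewer would read it as ROS dependence. Smaller doses aren't known to be safe.

Pretreat for an hour with 100 μM ascorbate instead, and check that it lowers ROS. Judge toxicity from unirradiated wells containing scavenger and agonist together, compared with each separately. Only if that mixture is harmless can you interpret a loss of protection.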